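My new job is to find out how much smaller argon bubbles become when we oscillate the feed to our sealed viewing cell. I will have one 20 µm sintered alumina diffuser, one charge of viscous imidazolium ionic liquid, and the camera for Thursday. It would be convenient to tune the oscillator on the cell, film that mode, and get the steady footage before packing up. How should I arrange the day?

Leaving the steady footage until last could cost me half or more of the difference in diameter. In this kind of cell, steady bubbles can come out about a third smaller once oscillation has been used, and tuning counts as use. Recovery time is unsettled, so a pause is no guarantee.

I will start with the diffuser clean and dry, let steady bubble size level off, and film my baseline. Only then will I tune and oscillate, matching the outlet flow. Any closing steady footage will be reported separately, with its time since switching.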